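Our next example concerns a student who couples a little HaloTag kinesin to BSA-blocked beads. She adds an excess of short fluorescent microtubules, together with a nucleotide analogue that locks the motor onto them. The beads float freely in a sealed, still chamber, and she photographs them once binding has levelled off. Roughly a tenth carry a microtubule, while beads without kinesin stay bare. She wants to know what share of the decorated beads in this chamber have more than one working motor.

Can she count every decorated bead? Think about when that would go wrong. In a force assay, a bead may bind once and never again, probably because its protein was only adsorbed to the blocking layer and the load tore it away. There you would incubate ligand-free beads with the full fusion protein as a control, and you would demand repeated binding before calling any bead active.

But her beads are floating freely. Nothing pulls a motor away from its bead, and she is measuring no rupture time that a weak anchor could shorten. A motor that holds a microtubule belongs in her count, however it is attached.

So she goes ahead with the ordinary calculation. She divides decorated beads by all beads examined to get f. If motors are distributed randomly, the mean number per bead is λ = −ln(1 − f). The share of decorated beads with several is 1 − λexp(−λ)/f. For a fraction of one tenth, that comes to about 5%, and this is the estimate she should report.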